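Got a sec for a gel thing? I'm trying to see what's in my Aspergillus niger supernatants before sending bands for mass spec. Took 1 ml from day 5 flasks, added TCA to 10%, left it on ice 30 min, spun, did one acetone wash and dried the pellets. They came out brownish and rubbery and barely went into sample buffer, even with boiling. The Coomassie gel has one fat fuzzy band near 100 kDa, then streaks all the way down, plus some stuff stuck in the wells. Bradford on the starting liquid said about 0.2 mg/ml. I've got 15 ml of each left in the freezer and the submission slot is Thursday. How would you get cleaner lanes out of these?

I'd skip the TCA and load much less. If the Bradford is right, each pellet held about 200 µg, roughly ten lanes' worth. The brown rubber is probably polysaccharide and pigment that came down with the protein, made worse by residual acid and overdrying. The fuzzy band is probably glucoamylase, which is abundant and heavily glycosylated.

1. Thaw 3 ml of each on ice and spin at 16,000 g for 15 minutes, leaving any slime behind.
2. Run a test gel today with 30 µl of supernatant plus 10 µl of 4x reducing buffer, heated at 70 °C for 10 minutes. If the dye turns yellow, add a little 1 M Tris base before heating. That loads about 6 µg, which may be enough with colloidal Coomassie.
3. For weaker bands, concentrate 2 ml in a 10 kDa spin filter, exchange twice into cold 50 mM Tris at pH 7.5, and finish near 200 µl. Include pepstatin and PMSF if you have them, then load 5, 10 and 20 µg.
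4. If it turns viscous or still streaks, use phenol extraction, which leaves most polysaccharide behind. In a fume hood, mix 1 ml of neutralised supernatant containing 30% sucrose with 1 ml of Tris-buffered phenol. Spin, take the upper phenol layer, and precipitate overnight at −20 °C with five volumes of 0.1 M ammonium acetate in methanol. Wash twice with 80% acetone, dry briefly and dissolve in 100 µl of sample buffer, loading 10 µl.

If even the untreated sample smears, suspect glycosylation or degradation in the flask. PNGase F should sharpen N-glycosylated bands, although glucoamylase will stay fuzzy because of its O-glycans. A persistent low molecular weight smear suggests harvesting earlier next time.

Use gloves and a fresh blade to keep keratin out. If the lanes are still poor on Wednesday, ask the facility about running each sample 1 cm into the resolving gel and submitting that whole slice.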